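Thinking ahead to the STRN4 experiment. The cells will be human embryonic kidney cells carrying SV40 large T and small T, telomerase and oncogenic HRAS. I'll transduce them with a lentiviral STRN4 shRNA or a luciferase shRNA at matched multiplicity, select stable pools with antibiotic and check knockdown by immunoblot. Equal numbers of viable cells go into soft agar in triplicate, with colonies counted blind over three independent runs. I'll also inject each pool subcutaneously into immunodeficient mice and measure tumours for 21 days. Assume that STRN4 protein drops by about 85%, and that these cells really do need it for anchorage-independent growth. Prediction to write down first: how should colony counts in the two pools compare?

Let's ask what soft agar needs from our cells. It was developed for transformed cells that can divide without attachment, and it relies on the controls forming colonies from single cells. Kidney cells carrying large T, small T, telomerase and oncogenic HRAS fit that description, so we should have a good baseline from which to see a fall.

Could the remaining 15% of STRN4 be enough? It would have to be in roughly sevenfold excess over what the cells need. STRN4 is a scaffolding and regulatory subunit of PP2A complexes, so losing most of it should remove most of the complexes built on it, and nothing here suggests such a reserve. Cells with weak knockdown may still form colonies, which would soften the drop without erasing it.

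Could the hairpin silence something else? It could, and the luciferase control would not reveal that. However, we are taking the STRN4 requirement as given, so overturning our prediction would need an off-target effect that restores growth in agar. That is unlikely, since such effects more often impair growth. A second hairpin or an shRNA-resistant rescue would help us attribute the result later, but it does not alter what we expect.

We should write down that the STRN4 shRNA pool will form clearly fewer colonies than the luciferase pool across the three runs, probably with some residual, smaller colonies. We should not predict exactly 85% fewer, because colony formation need not scale linearly with protein level.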